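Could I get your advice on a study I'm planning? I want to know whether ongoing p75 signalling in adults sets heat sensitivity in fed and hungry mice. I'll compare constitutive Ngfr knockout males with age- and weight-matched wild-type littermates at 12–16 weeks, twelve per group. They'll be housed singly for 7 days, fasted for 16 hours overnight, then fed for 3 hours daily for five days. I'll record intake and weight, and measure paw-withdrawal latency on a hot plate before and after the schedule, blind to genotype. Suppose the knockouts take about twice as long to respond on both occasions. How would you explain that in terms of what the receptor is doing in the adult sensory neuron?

Your knockouts will have lacked p75 since conception, and that matters because it supports neurotrophin-dependent survival and growth of developing sensory neurons. Constitutive Ngfr mutants reach adulthood with fewer dorsal root ganglion neurons and sparser skin innervation, including the peptidergic fibres that detect heat. That deficit is large enough to explain a doubled latency even if adult p75 does nothing, and littermate matching cannot remove it.

Altered feeding or body temperature could also shift latency, but the difference is already present before restriction, so hunger is not its cause. An unchanged ratio would suggest that any effect of the schedule is proportionally similar in both genotypes.

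I would therefore read the result as most likely a developmental loss of heat-sensing innervation. Adult p75 might assist NGF–TrkA sensitisation of TRPV1, but this experiment cannot show that. To test it, give tamoxifen to adult floxed Ngfr mice carrying Advillin-CreERT2, alongside tamoxifen-treated Cre-negative littermates, and measure fed and fasted latencies before and after deletion. Confirm receptor loss and check that neuron counts and footpad fibre density are preserved. Slower responses with intact innervation would support an ongoing role.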